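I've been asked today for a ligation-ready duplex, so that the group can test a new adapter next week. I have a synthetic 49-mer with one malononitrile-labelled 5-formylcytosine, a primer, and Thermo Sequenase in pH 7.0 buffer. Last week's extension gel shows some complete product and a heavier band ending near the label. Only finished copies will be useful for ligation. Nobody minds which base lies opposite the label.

At this pH the enzyme puts either A or G opposite the adduct, and A is the one that makes it pause. That probably explains my short band. Topping up dATP because the adduct "reads as T" would cost me more ligatable material, so I need to steer towards G. I'll use dATP at 37.5 µM, dGTP at 150 µM and the others at 75 µM, for two hours at 60 °C. Before handing anything over, I'll compare stalled with finished strands and, if necessary, lower the ratio again while watching for new stops.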